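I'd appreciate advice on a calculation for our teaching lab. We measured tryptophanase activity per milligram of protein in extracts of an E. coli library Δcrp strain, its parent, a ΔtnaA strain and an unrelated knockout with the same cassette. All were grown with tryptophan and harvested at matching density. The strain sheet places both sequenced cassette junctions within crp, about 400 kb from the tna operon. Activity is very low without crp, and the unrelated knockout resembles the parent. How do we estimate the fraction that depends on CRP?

You can use the strains you have and make the ordinary comparison. A library knockout misleads when the DNA removed includes part of the measured gene or its control region, which is chiefly a risk when regulator and target are neighbors. That situation calls for mapping the deletion and rebuilding it if it overlaps. Your junctions are already known and lie about 400 kb from tnaA, so this deletion cannot have touched the gene or its promoter.

1. Subtract the reagent blank from each reading, and use rates from the range where product formation is linear with time and amount of extract. Keep your normalization to protein.

2. Average independent cultures of each strain. Repeated readings of one extract count as a single biological replicate.

3. Use the ΔtnaA value as background, because it shows how much signal arises without tryptophanase.

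4. Calculate the dependent fraction as (parent − Δcrp)/(parent − ΔtnaA). A value near one means that nearly all tryptophanase activity requires CRP, and a value near zero means that little does. The calculation assumes similar background in all strains. If you have reason to doubt that, a Δcrp ΔtnaA double mutant measures the background without CRP.

5. Work out the fraction separately for each independent set of cultures, and report the mean and spread. Show the unrelated knockout alongside, since its normal activity argues against an effect of the marker.

6. If the class has time for the usual confirmation, supply crp on a plasmid and compare it with the empty vector. Activity should return.

Report the result as the fraction of tryptophanase activity that depends on CRP under your growth conditions. CRP affects many genes, so that figure includes both direct and indirect effects. There is no need to build another crp deletion.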